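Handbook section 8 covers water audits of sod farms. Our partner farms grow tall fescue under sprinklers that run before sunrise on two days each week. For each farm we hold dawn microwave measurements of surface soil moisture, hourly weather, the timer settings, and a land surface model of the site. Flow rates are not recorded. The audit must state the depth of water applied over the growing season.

A quick fit using round-the-clock watering could charge a farm with roughly a third more water than it used, or half more under daily morning watering. Concentrated doses can raise a model's average moisture, and a gap of only 0.01 cm³/cm³ can move the estimate by a fifth or more.

1. Copy the timer's days and hours into every simulation. This matters most, because otherwise extra water substitutes for the missing pulses.
2. Check offsets on unwatered grass, since these also masquerade as irrigation. Avoid rescaling to unirrigated model climatology, which removes the signal.
3. Draw about 100 amounts per 16–24-day window. Initial moisture dominates very short windows, and ranges stretching far upward encourage overestimates.
4. Favor close fits with weights exp(−Σresidual²/(2σ²)), where σ is the measurement error standard deviation. Normalize, average the water inputs, deduct rain, and resample states before continuing.
5. Recover a known simulated total with both timed and constant watering, because the effect has not appeared consistently across labs. Judge seasonal bias, as inflated totals can still correlate closely.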